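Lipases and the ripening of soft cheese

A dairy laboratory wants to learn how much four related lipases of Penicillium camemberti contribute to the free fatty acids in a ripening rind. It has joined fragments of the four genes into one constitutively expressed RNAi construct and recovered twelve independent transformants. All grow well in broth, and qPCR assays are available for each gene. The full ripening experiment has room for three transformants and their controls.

Most workers would begin by measuring knockdown in broth, perhaps adding milk fat for realism, and keeping the best three. However, knockdown depends on the surroundings as well as on the line. A gene that is strongly expressed and well silenced in liquid may escape on another substrate, or rise above its wild-type level, possibly because family members regulate one another. Neither a constitutive promoter nor an imitation medium rules this out. Selection should therefore rest on measurements of every target on cheese.

1. Follow wild type on small cheeses under the intended ripening conditions. Choose an early and a mature stage that together cover the induction of all four genes.
2. Before discarding any candidate, inoculate at least three small cheeses per stage with each transformant, wild type and an empty-vector strain. Harvest the rinds. Broth cultures serve only for comparison and for revealing poor growth.
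3. Quantify each target and the untargeted relatives, using primers that lie outside the cloned fragments and stable references specific to the mould.
4. Compute ΔCq = target Cq − mean reference Cq, and then ΔΔCq = transformant ΔCq − wild-type ΔCq, using rinds of the same age. At efficiencies close to 100%, relative expression equals 2^(−ΔΔCq).
5. Compare candidates one gene at a time, since a family average can mask an overexpressed member. Weigh abundance as well, because a rare transcript may remain minor after a large increase.
6. Where a gene escapes in all candidates, redesign the construct or confine the conclusion to the others.

During ripening, repeat the RNA measurements, assay total lipase activity and look for the same outcome in independent lines. Unchanged fatty acid levels cannot show that the family is unnecessary while some members remain expressed.

Evidence for this behaviour comes from a few fungal pathogens. Comparing the broth and rind values will show whether it extends to this mould.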